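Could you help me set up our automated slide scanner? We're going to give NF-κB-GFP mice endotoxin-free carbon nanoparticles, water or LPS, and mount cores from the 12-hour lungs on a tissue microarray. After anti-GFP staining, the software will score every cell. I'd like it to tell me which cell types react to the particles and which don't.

The usual approach sets a threshold from the water and LPS cores and calls everything below it unresponsive, which can discard real responders. These particles can leave reporter tissue blank at 12 hours, yet induce type II cell chemokines in wild-type mice. Automated scoring reads that same stain, and bright LPS cores do not validate its negatives. Reserve fresh lungs from each group, isolate type II cells and macrophages, and run qPCR for Cxcl1, Cxcl5, Tnf and Il1b. Identify responders by induction over the same population from water-treated mice.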